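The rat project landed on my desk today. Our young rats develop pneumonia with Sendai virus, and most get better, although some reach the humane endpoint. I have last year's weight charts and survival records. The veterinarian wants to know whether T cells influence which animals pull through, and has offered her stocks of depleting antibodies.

Pooling the antibodies as a first screen could mislead me. An unbalanced T cell response can be worse than none, so removing both subsets may look harmless even when removing either is dangerous. I need isotype, CD4-depleted, CD8-depleted, and doubly depleted rats from the outset, with numbers chosen for the single depletions. Before dismissing T cells, I also need daily weights through recovery and lung virus in survivors at about three weeks. Findings vary between mouse models, and rats may differ again, so I will check the pattern across all four groups.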